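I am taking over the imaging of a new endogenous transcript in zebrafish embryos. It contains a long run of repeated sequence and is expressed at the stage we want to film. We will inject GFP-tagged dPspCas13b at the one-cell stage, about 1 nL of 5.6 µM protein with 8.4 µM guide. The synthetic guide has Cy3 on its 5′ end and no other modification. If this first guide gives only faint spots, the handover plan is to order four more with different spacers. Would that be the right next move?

Before spending money on spacers, I want to be sure that the guide format would not be hiding a good one. That can happen with dPspCas13b in embryos when Cy3 sits on the 3′ direct repeat, where it can eliminate labeling by an otherwise useful guide. If ours were built that way, I would move the dye before judging the sequence.

Ours carries Cy3 at the 5′ end, which is the spacer in this ortholog, and its repeat is native. That is already a design that works, and the dose is a workable one too. I have no reason to move the dye. Efficiency does vary from spacer to spacer, so a weak first guide is an ordinary reason to try others.

I will choose four more sites within the repeated region, hold the chemistry and dose constant, and compare signal-to-noise in the GFP channel. Single-molecule FISH will tell me whether the best candidate marks the right RNA. If the first guide is faint, the spacer screen goes ahead as written.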